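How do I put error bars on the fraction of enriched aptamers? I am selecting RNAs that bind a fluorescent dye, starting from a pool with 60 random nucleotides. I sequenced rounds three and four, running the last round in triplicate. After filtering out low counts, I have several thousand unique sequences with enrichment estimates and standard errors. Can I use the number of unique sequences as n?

Unrelated random sequences of that length almost never look alike. With equal base frequencies, they differ at about 60 × 0.75 = 45 positions. Two that differ at only one or two are therefore almost certainly copies of one founder, altered along the way. Such variants can be abundant and present in all three replicates, so your n should count families.

Calculate pairwise edit distances, including any sequenced flanks, and plot them. Run single-linkage clustering at a range of cutoffs and pick one where membership is stable. If it never settles, inspect alignments and report several cutoffs. Then look at family sizes, since one prolific winner could account for many of your hits.

Select the member with the greatest 1/SE² from each family, regardless of enrichment. If k of these F representatives are significantly enriched, report k/F with a binomial interval using n = F, alongside the sequence total. If every family has one member, your original count was fine. Either way, the fraction describes families still detectable after three rounds, and cannot be extended to the starting pool.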